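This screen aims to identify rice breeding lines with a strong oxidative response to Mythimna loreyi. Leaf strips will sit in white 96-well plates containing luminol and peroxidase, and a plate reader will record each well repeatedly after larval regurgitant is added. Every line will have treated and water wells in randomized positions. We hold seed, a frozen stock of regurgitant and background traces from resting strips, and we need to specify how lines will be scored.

Each trace arises as peroxide from the leaf drives light production in a well that also contains the regurgitant. Counts therefore reflect both the plant and any effect on the detection chemistry. Crude M. loreyi material suppresses luminol light even when diluted 500-fold, so responsive lines could be scored as negative. Diluting further would weaken the stimulus, and heat treatment is an unlikely remedy.

Accordingly, clarified stock will undergo overnight dialysis in cold water through a 3.5 kDa membrane. Wells will receive the material left inside, equivalent to a 1:100 dilution of the original volume. Recording will begin before addition and continue for five hours.

This preparation is established only for discrete tube readings, so we will validate it in our plate reagent. Leafless wells will compare crude stock, dialyzed stock and water, with and without 2 µM H2O2, at five minutes. If the dialyzed stock's added signal is much smaller than water's, we will extend dialysis and include that stock in the standards.

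After confirming tissue activity, we will rank lines by baseline-corrected area above their water controls. Scores will represent sensitivity to the high-molecular-weight fraction.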